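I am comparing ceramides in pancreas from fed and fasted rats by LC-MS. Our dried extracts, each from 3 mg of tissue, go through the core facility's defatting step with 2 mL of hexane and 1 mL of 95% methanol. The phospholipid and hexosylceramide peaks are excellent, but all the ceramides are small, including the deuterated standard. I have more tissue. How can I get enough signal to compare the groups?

This pattern arises when water in the methanol drives ceramides into the hexane while more polar lipids stay behind. Against anhydrous methanol, your 5% water costs over half the signal, regardless of chain length. Switch to an accurately measured 2%, which costs about a quarter and still removes most triglycerides and cholesteryl esters. Keep your volumes, partition once, and dry and analyze the lower layer. Continue adding the standard before extraction, although it cannot recover sensitivity. These sizes are approximate, so check ceramide and fat in both layers using pooled extract.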